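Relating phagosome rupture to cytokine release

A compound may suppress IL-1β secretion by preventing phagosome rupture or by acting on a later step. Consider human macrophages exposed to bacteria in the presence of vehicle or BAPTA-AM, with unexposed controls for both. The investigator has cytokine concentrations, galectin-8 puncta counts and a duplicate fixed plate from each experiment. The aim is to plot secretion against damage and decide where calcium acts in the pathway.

Stain the duplicate plates for galectin-3 and build the damage axis from that marker. Galectin-8 recruitment can itself require local Ca²⁺ leakage, so chelation may make ruptured phagosomes look intact and wrongly place calcium upstream of rupture. Galectin-3 recruitment survives chelation.

For each treatment and experiment, plot secretion against mean galectin-3-positive compartments per exposed cell minus the unexposed mean. Present galectin-8 as a separate response. Lower secretion with undiminished galectin-3 argues against protection from extensive rupture. Small lesions can escape galectin-3, however, and require a leakage assay using preloaded dextran.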